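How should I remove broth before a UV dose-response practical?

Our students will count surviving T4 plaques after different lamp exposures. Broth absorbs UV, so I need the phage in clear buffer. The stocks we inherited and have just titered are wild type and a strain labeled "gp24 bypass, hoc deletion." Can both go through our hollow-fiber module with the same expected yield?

Best answer: Use gravity size exclusion for the mutant, collecting the void peak from Sepharose 4B in your final buffer. Hoc usually matters little for stability, but T4 missing both Hoc and gp24 can lose infectivity during pumped filtration. Your plaque assays should tolerate the column's dilution.

The evidence is slim, so if you prefer the module, first test aliquots beside wild type under your intended conditions, with unpumped controls. Compare total infectious phage, meaning titer × volume, before and after. Process the remainder only if repeated tests leave enough.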